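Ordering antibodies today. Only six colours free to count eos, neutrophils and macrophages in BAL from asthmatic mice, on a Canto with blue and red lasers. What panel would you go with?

I'd order Ly6G FITC (clone 1A8), Siglec-F PE (E50-2440), CD45 PerCP-Cy5.5 (30-F11), CD11b PE-Cy7 (M1/70), CD11c APC (N418) and a fixable near-infrared viability dye for the APC-Cy7 channel. That fits the standard arrangement of four blue and two red detectors.

After gating live CD45-positive singlets, take alveolar macrophages first, as CD11c-high and Siglec-F-positive. Next take eosinophils as Siglec-F-positive, CD11b-positive and CD11c-negative to low, then neutrophils from the remainder as Ly6G-high and CD11b-high. Leave the eosinophil gate generous, because airway eosinophils pick up some CD11c during allergic inflammation. They can also carry low to moderate Ly6G, so don't require them to be Ly6G-negative.

Alveolar macrophages autofluoresce strongly in FITC, so gating them out first stops them passing as neutrophils. Run unstained BAL and a Ly6G fluorescence-minus-one control to see that background. If recruited macrophages matter, swap CD11b for CD64, since they can be Siglec-F-low and easily missed.

Add Fc block (2.4G2), compensation beads and counting beads to today's order. Start at about 1:200 for each antibody and titrate, staining for 20 to 30 minutes at 4°C, after applying the viability dye in protein-free PBS. Record the recovered lavage volume, and keep a little for a cytospin to check your gates on the first run.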